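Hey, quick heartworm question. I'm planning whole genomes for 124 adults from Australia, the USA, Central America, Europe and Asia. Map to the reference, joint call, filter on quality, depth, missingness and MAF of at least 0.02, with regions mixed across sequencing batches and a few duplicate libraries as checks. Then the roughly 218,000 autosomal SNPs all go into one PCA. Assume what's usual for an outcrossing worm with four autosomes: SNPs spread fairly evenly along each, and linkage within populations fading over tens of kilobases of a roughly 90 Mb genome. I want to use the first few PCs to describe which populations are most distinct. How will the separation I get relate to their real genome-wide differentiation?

With everything going into one PCA, the thing I'd think about is whether a single region could take over a leading component. That happens when a large block of SNPs is inherited together, as with a long inversion or a stretch of very low recombination, so that one local signal gets counted thousands of times.

Your numbers don't point that way. You have about one SNP per 400 bases, so a linked stretch of, say, 20 to 50 kb holds roughly 50 to 120 SNPs, well under 0.1% of the total. Across 90 Mb, that gives a few thousand roughly independent segments, spread over all four autosomes. Even a strongly differentiated segment carries little weight against ancestry differences that push many segments in the same direction. To dominate, a block would probably need to span megabases, which is far beyond the linkage you describe. Mixing regions across batches and including duplicate libraries also protects you from mistaking a sequencing effect for geography.

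So the separation on the first few PCs should reflect real genome-wide differentiation, with the most distinct populations generally splitting off on the leading axes and closely related ones clustering together. Give the variance explained by each axis, and use pairwise FST if you want numerical differences, since exact spacing also depends on sample sizes. You can use the PCA as planned to describe which populations stand apart.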